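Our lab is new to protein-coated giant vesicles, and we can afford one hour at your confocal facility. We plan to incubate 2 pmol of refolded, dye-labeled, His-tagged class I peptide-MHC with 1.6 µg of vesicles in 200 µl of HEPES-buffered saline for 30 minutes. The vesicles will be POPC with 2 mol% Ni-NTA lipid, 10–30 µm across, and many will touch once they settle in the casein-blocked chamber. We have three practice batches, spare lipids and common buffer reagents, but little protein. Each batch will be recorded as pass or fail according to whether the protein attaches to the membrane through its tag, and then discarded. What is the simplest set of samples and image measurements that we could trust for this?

A bright rim is the obvious readout, so let's ask whether it could mislead us, starting with whether we would see one at all. At about 760 g/mol, 1.6 µg ÷ 760 gives 2.1 nmol of lipid. The outer leaflet then carries 2,100 × 0.02 ÷ 2 = 21 pmol of Ni-NTA for our 2 pmol of protein, so there are enough sites. Unbound protein is at most 2 pmol ÷ 200 µl = 10 nM, which should be dim enough to skip washing.

Touching vesicles could distort brightness, because contacts contain two membranes and may exclude or trap protein. We can avoid that by measuring only free stretches of rim. Casein might compete for nickel, but rinsing out the excess after blocking should limit that.

The harder problem is that a rim doesn't prove attachment through the tag. Hydrophobic dye or imperfectly refolded protein could stick to the bilayer. Plain POPC would test this, but needs another preparation and changes the membrane. Imidazole would compete with the tag, but the usual high concentrations could deflate the vesicles. A few millimolar EDTA removes the nickel with little osmotic change, and class I folding needs no metal. Adding it before the protein also avoids waiting for bound protein to leave.

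Do we need calibrated densities or proof of folding? Neither affects this verdict, and the vesicles won't be used again.

So we should split each batch into two 100 µl samples, pretreat one with 5 mM pH-matched EDTA for 15 minutes and the other with buffer, then incubate each with 1 pmol of protein. That gives six wells with no extra protein, all prepared before our hour starts.

We choose about ten vesicles per well in transmitted light, so brightness can't bias us, and image their equators at identical, unsaturated settings. We measure free rim intensity minus nearby background. A batch passes if most untreated vesicles have clear rims and the EDTA rims fall close to background, say below a fifth of the untreated median. We can be fairly confident that good batches will show an obvious difference.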